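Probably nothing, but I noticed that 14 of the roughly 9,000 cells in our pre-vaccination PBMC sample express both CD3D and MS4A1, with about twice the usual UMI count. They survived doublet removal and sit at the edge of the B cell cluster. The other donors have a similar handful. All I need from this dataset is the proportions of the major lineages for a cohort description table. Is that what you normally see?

Yes, that's normal. Fourteen out of 9,000 is about 0.16%, and cells with both T and B cell markers and twice the usual UMI count are almost certainly doublets. Doublet callers always miss a few, and the edge of a cluster is where those tend to land. Seeing a similar handful in every donor is just what you'd expect from routine background.

I'd label them as doublets and drop them, using the same rule for all donors, such as detection of both CD3D and MS4A1 together with a high UMI count. Leaving them in would also be fine, as no lineage would move by more than about 0.16 percentage points. There's no need to recluster or rerun doublet removal.

For the table, calculate each lineage as a percentage of that donor's retained cells, then report the median and interquartile range across donors, so that larger samples don't dominate. Label the values as percentages of PBMCs passing single-cell QC, since they can differ somewhat from flow or blood counts. A line in the methods saying that residual cells co-expressing T and B cell markers were excluded as doublets will cover it.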